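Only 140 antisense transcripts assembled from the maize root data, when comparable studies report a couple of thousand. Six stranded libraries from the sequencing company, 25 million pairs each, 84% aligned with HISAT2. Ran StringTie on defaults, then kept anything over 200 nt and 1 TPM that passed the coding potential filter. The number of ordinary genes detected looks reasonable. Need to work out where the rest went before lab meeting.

I most likely lost them at the 1 TPM cutoff, since most antisense transcripts sit below it, but strand handling is the quickest thing to exclude.

1. I'll run RSeQC's infer_experiment.py. For dUTP libraries, HISAT2 needs --rna-strandness RF and StringTie takes --rf. Without strand information, unspliced antisense transcripts get absorbed or left unstranded.
2. I'll count survivors after each filter, then try 0.1 TPM with at least ten reads in three libraries.
3. If they were never assembled, I'll pool the BAMs, lower StringTie's -s from 4.75 to 1.5, and take gffcompare class x. Its merge mode also has 1 TPM and FPKM defaults to relax.
4. I'll ask whether the company used poly(A) selection, which would mean new rRNA-depleted libraries to recover nonpolyadenylated transcripts.

For lab meeting, I'll show the stepwise counts beside the other studies' cutoffs and sample numbers.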